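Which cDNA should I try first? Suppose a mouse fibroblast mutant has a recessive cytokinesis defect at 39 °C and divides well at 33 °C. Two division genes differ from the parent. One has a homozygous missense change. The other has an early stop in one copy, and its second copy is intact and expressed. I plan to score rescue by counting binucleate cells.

Try the gene with the missense change. Truncations deserve equal attention when they could eliminate a gene's product, because complete loss can leave cells temperature-sensitive. DIAPH3 in FM3A cells is the known example. Your stop codon, however, sits opposite an intact, expressed copy. That gene has not been lost, and the variant does not fit a recessive defect.

Set it aside. Express the other gene's wild-type cDNA in the mutant, confirm expression, and count binucleate cells against an empty-vector control at 33 °C and 39 °C.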